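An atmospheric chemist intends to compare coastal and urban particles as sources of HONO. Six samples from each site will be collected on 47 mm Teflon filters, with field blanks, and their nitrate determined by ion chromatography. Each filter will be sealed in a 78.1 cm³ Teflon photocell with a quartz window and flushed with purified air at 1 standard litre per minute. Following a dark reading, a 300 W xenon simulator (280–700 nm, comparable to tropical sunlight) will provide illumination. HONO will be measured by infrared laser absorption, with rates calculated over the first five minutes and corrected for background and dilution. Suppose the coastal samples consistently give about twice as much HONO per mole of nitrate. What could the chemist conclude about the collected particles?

The lamp's output covers HONO's near-ultraviolet absorption, so some product will be photolysed inside the cell. How much depends on how long it stays there. A volume of 78.1 cm³ flushed at 1 litre per minute gives a residence time of about 4.7 seconds. In tropical sunlight, HONO photolyses at roughly 0.002 per second, corresponding to a lifetime of around ten minutes. Only about 1% is therefore lost before leaving. That fraction is also the same for coastal and urban samples, so it cancels in their ratio and cannot explain a twofold difference.

The chemist can conclude that, under this illumination, the collected coastal particles initially produce HONO about twice as fast per mole of nitrate as the urban particles. Since the rates are background corrected and normalised to nitrate, the difference reflects more efficient HONO production by the coastal material, which is consistent with its nitrate sitting in a more favourable chemical or physical environment. For equal amounts of nitrate, the coastal samples are the stronger photochemical source over the first five minutes.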